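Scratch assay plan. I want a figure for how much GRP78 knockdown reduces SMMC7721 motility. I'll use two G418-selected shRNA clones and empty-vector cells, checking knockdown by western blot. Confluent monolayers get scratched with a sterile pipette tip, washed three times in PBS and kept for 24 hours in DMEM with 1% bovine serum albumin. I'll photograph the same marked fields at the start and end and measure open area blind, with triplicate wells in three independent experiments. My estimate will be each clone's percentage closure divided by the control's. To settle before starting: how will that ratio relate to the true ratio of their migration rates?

Suppose the ratio proved wrong despite a convincing western blot. One unseen cause could be that control cells filled the gap partly by dividing faster. However, albumin without serum strongly limits growth, and confluence restrains it further. Some division may persist in this tumour line, but it would have to supply a substantial share of the advancing area, unequally between lines. Over 24 hours, a small exaggeration of the knockdown effect is more likely than a dominant one.

A second cause could be geometry. Percentage closure equals the distance advanced by both edges divided by starting width, so systematically different scratches would bias the ratio, and complete closure would push it towards one. Pipette scratches are typically several hundred micrometres wide and are unlikely to close in a day without serum. The photographs will reveal either problem, and absolute area recovered per unit wound length corrects for unequal widths.

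The closure ratio should therefore approximate the true ratio of average migration rates, given similar starting widths, intact monolayers and gaps still open at 24 hours. For example, 20% closure against 40% indicates about half the migration rate under these serum-free conditions. Agreement between the two clones would support attributing that reduction to GRP78 knockdown.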